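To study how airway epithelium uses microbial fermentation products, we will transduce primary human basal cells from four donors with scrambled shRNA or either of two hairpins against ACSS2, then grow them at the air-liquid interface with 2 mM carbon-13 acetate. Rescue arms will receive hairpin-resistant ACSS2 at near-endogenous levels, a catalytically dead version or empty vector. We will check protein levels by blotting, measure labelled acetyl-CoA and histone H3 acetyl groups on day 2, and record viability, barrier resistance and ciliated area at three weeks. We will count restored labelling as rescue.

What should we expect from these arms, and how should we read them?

Both hairpins should lower histone acetyl labelling, active ACSS2 should restore it, and the dead enzyme should resemble empty vector. Whole-cell acetyl-CoA may respond less, because mitochondrial ACSS1 can still activate acetate. Histone turnover is fast enough that day 2 will probably report acetate's share of the supply, and total acetylation could remain normal as glucose-derived citrate compensates.

I am not much worried about off-target effects or overexpression, given two hairpins and near-endogenous rescue. Empty vector accounts for the extra transduction, and comparisons within donors handle their differing capacity to differentiate.

My concern is carrying the word rescue from day 2 to week three. The usual interpretation assumes that losing a gene does harm and restoring it brings recovery. Here you are also restoring the use of a substrate supplied continuously at 2 mM, which is a treatment as well as a tracer. If that exposure impairs differentiation, knockdown could protect the cultures, and a successful rescue could reduce ciliation or resistance. Benefit or no effect is also plausible, and I would not bet heavily on a direction. Because every arm receives acetate, you also cannot separate its effects from the ordinary role of ACSS2 in recycling acetate released inside the cell. Finally, hairpin or transgene expression could fade during differentiation, making a late null result misleading.

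Keep the arms, add matched wells given sodium chloride in place of sodium acetate, and repeat the ACSS2 blot at three weeks. Count restored labelling as biochemical rescue only. Attribute a late phenotype to ACSS2 catalysis when both hairpins shift it and only the active enzyme returns it towards scrambled, even if that means poorer epithelium. Attribute it to use of the supplied acetate only when that difference shrinks or disappears in the wells without it.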